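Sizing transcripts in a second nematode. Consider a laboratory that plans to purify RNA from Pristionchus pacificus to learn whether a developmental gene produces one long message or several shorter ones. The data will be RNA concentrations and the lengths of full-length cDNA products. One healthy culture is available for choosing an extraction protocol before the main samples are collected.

Most workers would begin by heating the animals in detergent and proteinase K, shearing them, and judging the purified RNA by its yield. In C. elegans, this produces degraded RNA in ordinary quantities, so yield says nothing about whether long messages survived. Whether Pristionchus suffers the same damage is not established, and the spare culture should be used to find out.

Divide it into matched pools and extract half by the laboratory's usual method. For the rest, omit digestion and place the worms, in 30 µL of RNAlater, in tubes precooled on dry ice with a 5 mm steel bead. Keep them there for 15 minutes, then at room temperature for 2. Bead-mill in 600 µL of RLT for 4 minutes at 50 Hz, centrifuge, add one volume of 70% ethanol to the supernatant, and column-purify.

Compare the RNA Quality Numbers. Poor scores from both methods call first for a search for RNase contamination or handling delays. If the usual method reaches 8, retain it. If cold milling alone reaches 8, adopt it for the main samples.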